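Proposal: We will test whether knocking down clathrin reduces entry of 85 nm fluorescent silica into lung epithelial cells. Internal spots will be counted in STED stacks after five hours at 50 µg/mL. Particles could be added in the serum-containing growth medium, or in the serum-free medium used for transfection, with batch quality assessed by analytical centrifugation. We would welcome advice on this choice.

Review: The endpoint takes each detected object for a lone individual. Where companions can go unresolved, numbers fall and the content of each object rises. In single-cell sequencing, for instance, red cells probably ride along with sorted white cells, adding haemoglobin transcripts to wells that pass as single cells.

Here the objects are spots, and centrifugation is the reassuring test. Silica can pass it in serum-free medium and still collect on membranes in micrometre-sized agglomerates. Merged spots would understate entry, and masses this large saturate the detector and cannot be split by software. You could be left with no counts from which to judge the knockdown.

Please expose both groups in medium with 10% fetal bovine serum, which prevents the large agglomerates, probably through protein adsorption. Prepare the dilution freshly and wash twice before fixing. Base the quality check on images of exposed control and knockdown cells, and lower the dose for both if either carries surface clumps.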